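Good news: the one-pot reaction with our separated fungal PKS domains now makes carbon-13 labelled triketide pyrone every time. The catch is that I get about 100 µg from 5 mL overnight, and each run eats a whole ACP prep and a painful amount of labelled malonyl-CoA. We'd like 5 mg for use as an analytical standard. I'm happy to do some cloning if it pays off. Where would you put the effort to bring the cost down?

I'd put the effort into making malonyl-CoA in situ and, if possible, dropping the ACP, since you're otherwise facing 50 runs.

1. Clone the malonyl-CoA synthetase MatB from Streptomyces coelicolor or Rhizobium. It uses much cheaper labelled malonate and recycles CoA. Start with 5 mM malonate, 0.2 mM CoA, 10 mM ATP, 10 mM magnesium chloride and 5 µM MatB at pH 7.5, plus your usual starter.
2. If your product is triacetic acid lactone, order the Gerbera 2-pyrone synthase gene too. It expresses in E. coli and uses acetyl-CoA and malonyl-CoA directly, without ACP. Try 5 to 10 µM with MatB in 1 mL, then scale on the measured yield. You need about 40 µmol of product, so budget 50 to 100 mL.
3. If your pyrone needs the fungal domains, reuse them. Keep the proteins in a 3.5 kDa dialysis bag and harvest and replace the outside solution daily. Run a time course first, because an early plateau that fresh substrate rescues means feeding alone will raise the yield.

For uniform labelling, a good alternative is expressing 2-pyrone synthase in yeast grown on carbon-13 glucose minimal medium.

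Recover the product by acidifying, extracting with ethyl acetate and running HPLC. Rehearse unlabelled, then check the isotope pattern on a small labelled batch, since malonyl decarboxylation can put label into the starter unit.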